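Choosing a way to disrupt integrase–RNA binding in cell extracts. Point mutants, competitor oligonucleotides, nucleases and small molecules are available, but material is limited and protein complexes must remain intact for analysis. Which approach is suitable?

I would use a nuclease, because it works on the extract you already have and leaves direct protein contacts intact. Split one sample, add RNase A at about 50 to 100 µg/mL to half, and give the other half buffer plus RNase inhibitor. Incubate both for 15 minutes at room temperature or an hour at 4 °C, in about 150 mM salt with protease inhibitors. For structured RNA such as TAR, Benzonase with 1 to 2 mM magnesium is a good choice, although it also removes DNA.

To save material, do one immunoprecipitation, split the beads and digest there. Keep the supernatant, since partners bridged by RNA will be released, and check digestion by RT-qPCR, remembering that protected fragments can survive.

If the RNA or other RNA-dependent complexes must survive, use a competitor oligonucleotide instead, starting around 1 to 10 µM beside a poorly binding control. Displacement may be incomplete. HIV-1 integrase uses the same C-terminal residues to bind RNA and the host protein INI1/SMARCB1, so a TAR competitor may displace INI1 too. Blot for it on the beads.

Point mutants are a useful follow-up, but need new extracts and checks on expression and oligomerisation. In HIV-1 integrase, R269A/K273A and probably K264A/K266A also impair INI1 binding, so test INI1 and RNA recovery together, beside wild type. A mutant that loses both cannot assign an effect to RNA alone. I would skip allosteric integrase inhibitors, because they drive aberrant multimerisation and alter the complexes you want to analyse.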